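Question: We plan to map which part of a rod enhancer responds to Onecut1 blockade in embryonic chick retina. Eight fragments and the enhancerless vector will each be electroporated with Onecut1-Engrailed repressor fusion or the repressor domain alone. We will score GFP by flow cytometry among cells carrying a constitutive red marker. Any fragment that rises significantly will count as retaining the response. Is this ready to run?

Best answer: Uneven electroporation is the usual worry, but scoring within the red population takes care of differences in how many cells receive DNA.

What concerns me is that every working reporter in your design is one you think might respond. When a treatment changes the state of a whole cell, it can move many readouts together. A blank that gives almost no signal may stay silent throughout, so a shared shift passes for a set of individual responses.

Your fusion is such a treatment, and your empty vector is such a blank. A fragment that has lost the responsive region but still works as an enhancer could rise anyway. You would score it as responsive and map the region too broadly, or to the wrong place.

In chick retina, this fusion can lift even an unrelated enhancer about 2- to 4-fold over the repressor alone, while the enhancerless vector stays near zero. The reason may be nonspecific activation or increased differentiation, and the size is too thinly established to use as a cutoff.

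Before running, put a bipolar-cell enhancer into the same backbone and confirm that it gives countable signal at harvest. Test it with both effectors beside the fragments, using about four biological replicates in each of two experiments. Divide each fragment's fold change by the bipolar enhancer's, and score the specific response as retained only when the fragment rises significantly and that ratio clearly exceeds 1 both times.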